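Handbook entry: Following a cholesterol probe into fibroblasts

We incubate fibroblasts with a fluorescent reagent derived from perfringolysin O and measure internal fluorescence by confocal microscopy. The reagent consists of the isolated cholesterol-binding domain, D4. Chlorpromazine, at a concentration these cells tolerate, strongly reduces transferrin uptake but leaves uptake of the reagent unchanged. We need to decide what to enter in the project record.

1. Check whether the reagent forms pores. A pore-forming toxin and a drug can injure cells together despite being tolerated separately, which can obscure inhibition. Isolated D4 binds membranes without forming pores, so no toxin titration for combined damage is needed.

2. Accept the usual controls, because they show that the drug is active and tolerated.

3. Record that chlorpromazine did not reduce D4 uptake, which argues against a major role for clathrin.

4. Confirm with an unrelated perturbation, as usual, because one drug cannot establish a route.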